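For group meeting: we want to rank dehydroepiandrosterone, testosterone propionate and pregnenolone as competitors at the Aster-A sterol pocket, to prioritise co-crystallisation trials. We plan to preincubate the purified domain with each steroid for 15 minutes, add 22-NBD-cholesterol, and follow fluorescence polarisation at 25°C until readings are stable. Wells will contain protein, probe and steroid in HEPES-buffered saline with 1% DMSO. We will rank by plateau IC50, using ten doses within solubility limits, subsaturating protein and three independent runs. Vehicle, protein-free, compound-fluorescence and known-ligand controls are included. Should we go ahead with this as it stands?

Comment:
Our ranking would mislead us if the three steroids differed in something besides pocket affinity that also moved their IC50s. Timing is one candidate, because sterols can enter and leave a buried cavity slowly, and fifteen minutes of preincubation might favour the fastest binder. However, we follow polarisation until it settles and use the plateau, so the order of addition should no longer matter. Subsaturating protein also keeps the probe readily displaceable.

Testosterone propionate raises a chemical question, since hydrolysis would leave us measuring testosterone under the wrong name. That would be a concern in serum or lysate, but our wells hold a purified domain in HEPES saline at 25°C. There is no evident source of esterase, and this hindered ester should easily outlast the measurement. Likewise, there are no enzymes or cofactors to convert dehydroepiandrosterone or pregnenolone.

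Then there is how greasy molecules behave in only 1% DMSO. Pregnenolone or the propionate could form particles that take up the probe, changing polarisation without touching the pocket. Our doses stay within solubility limits, though, and the protein-free wells should expose aggregation. We also have no detergent micelles or cyclodextrin to sequester the three steroids unequally. Some probe may stick to the plate, but that loss is common to all three titrations. A weak competitor might never reach half displacement, which would give us a bound on its IC50 and still tell us that it is hard to load at soluble concentrations.

Finally, NBD brightens in a hydrophobic site, so bound probe contributes disproportionately to polarisation. That complicates converting IC50 into a binding constant, but with the same probe and protein concentrations throughout, it should preserve the order. None of these steroids absorbs appreciably where NBD is excited, and the compound-fluorescence control covers impurities, while the known ligand shows what real displacement looks like.

We can be reasonably sure this design will prioritise the crystallisation trials sensibly, and we should go ahead as it stands.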